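A gel shift assay is meant to show how well a protein holds DNA. When an added compound increases the free DNA, the usual inference is that binding has weakened. But the compound may simply stop protein and DNA from precipitating together. Crediting all the freed DNA to release then exaggerates the loss of affinity.

Whenever a signal has several sources, assigning it to just one makes that source look too large.

**Exercise**

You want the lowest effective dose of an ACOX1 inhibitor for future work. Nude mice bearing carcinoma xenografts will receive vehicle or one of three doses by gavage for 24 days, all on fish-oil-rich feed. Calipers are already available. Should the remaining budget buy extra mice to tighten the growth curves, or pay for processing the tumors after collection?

**Solution**

Growth curves pool everything inside a boundary, and a treatment may shift several of those contents at once. Tumor volume, like the free DNA band, has an intended source, living cancer, and unintended ones that also respond to the compound. In the gel the extra source mimics an effect, whereas here it can conceal one. You could reject an effective dose, and extra mice would only make the misleading volume more precise.

Pay for processing. In fish-oil-fed mice, blocking ACOX1 can thin out cancer cells with no detectable shrinkage. Fluid, necrosis and perhaps stroma seem to make up the difference, although the size of the bias is unknown. Drain and weigh each bisected tumor, then stain three or more complete cross-sections for pan-keratin, with adjacent H&E to mark necrosis. Divide the area of intact, keratin-positive cells outside necrosis by total tissue area, and multiply by drained weight. Choose the dose from this value, treating size and weight as secondary.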